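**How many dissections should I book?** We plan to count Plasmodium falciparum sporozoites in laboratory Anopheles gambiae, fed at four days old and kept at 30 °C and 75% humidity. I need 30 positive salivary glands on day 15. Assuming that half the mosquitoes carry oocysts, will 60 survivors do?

**Best answer.** Your arithmetic lets an early stage vouch for a later one. That flatters the outcome whenever something can fail in between. In ageing flies that fly poorly, for instance, nerve branches can stay long while their synapses deteriorate.

Your oocysts are the branches, and you would run badly short of positive glands. Heat keeps harming this parasite after establishment. Nearly all oocyst carriers become gland-positive at moderate temperatures, but conversion collapses above 28 °C, to about 14% at 30 °C. Waiting longer won't restore it.

Budget with conversion as a separate probability: 0.5 × 0.14 gives 7%, so 30 positives take roughly 430 survivors. The figure is thinly supported, so first run a pilot, dividing plateau gland prevalence by oocyst prevalence, and book from that.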